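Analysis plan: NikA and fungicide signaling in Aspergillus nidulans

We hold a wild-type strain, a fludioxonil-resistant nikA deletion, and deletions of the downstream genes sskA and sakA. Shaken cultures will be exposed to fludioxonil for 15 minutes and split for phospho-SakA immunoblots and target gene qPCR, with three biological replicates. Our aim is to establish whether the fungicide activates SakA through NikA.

Dose selection. We will first estimate the concentration that reduces wild-type radial growth by 90% (IC90). Wild type and the nikA deletion will then receive vehicle and 1, 10 and 100 times that value. A single high dose could understate NikA's role, because excess drug can activate the pathway even in a resistant sensor mutant.

Expectation. We anticipate a flat mutant response at the two lower multiples and partial induction at the highest. These boundaries are borrowed from A. fumigatus on limited evidence, and plate potency only approximates potency in liquid, so our own series will decide.

Primary comparison. Dependence will be judged at the lowest doses that clearly activate wild type and reported as a range of IC90 multiples. Both readouts will be compared with each strain's vehicle control and with untreated wild type, since resting levels may differ.

Supporting work. The downstream deletions will receive the top dose. Loss of induction without SskA would suggest that any bypass enters at or above it. Osmotic shock will test whether unresponsive strains can still signal. Growth will be scored separately.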